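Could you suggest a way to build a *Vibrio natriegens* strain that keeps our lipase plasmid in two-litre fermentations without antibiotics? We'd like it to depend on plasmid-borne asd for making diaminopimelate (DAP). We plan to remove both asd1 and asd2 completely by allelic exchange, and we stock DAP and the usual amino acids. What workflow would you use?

People usually fear that a spare isozyme will undo the selection, but you are removing both.

I'd look instead at whether your cells ever have to live on something delivered through their surface. What's in the liquid may never get past an intact outer layer. Embryologists meet this when a healed tadpole tail shuts staining reagents out of its notochord, and an active gene looks silent.

Your envelope may do that to DAP. Uptake hasn't been measured, but supplementation doesn't seem to save *V. natriegens* once synthesis is gone. You could spend weeks troubleshooting an editing method that works.

So don't plan on a plasmid-free double mutant. Knock out asd1, then put in the lipase plasmid with constitutive asd1, a temporary marker and an origin compatible with your editing vector. Keep the asd2 homology arms off it. Now delete asd2 on normal salted medium, which should work, though the route is untested here. Identify mutants by outside PCR and sequencing, as they won't be DAP-dependent, and check plasmid retention over a full fermentation.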